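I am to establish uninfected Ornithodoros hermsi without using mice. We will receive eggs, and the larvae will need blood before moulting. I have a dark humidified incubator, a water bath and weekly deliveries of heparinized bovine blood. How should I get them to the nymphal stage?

Everything hangs on a meal taken when the animal is at its tiniest. Artificial feeders usually put a skin substitute in the way, and what suits a grown animal may defeat a hatchling. If I simply copy an adult membrane protocol, I could lose the colony before it starts.

O. tholozani larvae do badly on membranes, probably for lack of size, yet survive and engorge when bathed in blood overnight. Whether that carries over to O. hermsi is something I must test.

I will try a few larvae on a membrane and immerse a few siblings, borrowing the O. tholozani settings: 14–32 days after hatching, five per 100 µL of blood, overnight at 35°C. Then come three washes in phosphate-buffered saline, drying on tissue, and individual ventilated tubes. If the membrane works well, I will keep it. Otherwise I will adopt immersion, provided that deaths are few and nymphs appear.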